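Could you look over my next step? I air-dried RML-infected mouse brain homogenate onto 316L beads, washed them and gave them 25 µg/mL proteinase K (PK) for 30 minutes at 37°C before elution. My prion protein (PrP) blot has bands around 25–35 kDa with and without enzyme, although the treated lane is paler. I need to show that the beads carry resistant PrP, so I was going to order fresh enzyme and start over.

Your enzyme may be fine. When PrP is digested on steel, the resistant fraction can appear just as you describe, paler and no smaller. The absence of a 6–8 kDa drop cannot distinguish resistance from a failed digest, but matched uninfected beads can.

Prepare those with the same drying and washing. Run them beside the RML beads and both free homogenates, all with and without PK, shaking during digestion. Put reducing sample buffer directly into each tube, heat for 10 minutes at 95°C and load equal bead equivalents, which remain infectious. Use a core antibody.

The uninfected beads should go from a strong signal to nothing. If they do not, adjust PK until they do. Check also that uninfected homogenate clears and RML homogenate yields its shifted core. With those conditions met, bands persisting on RML beads are resistant PrP, even at 25–35 kDa.

This behavior is documented only under narrow conditions, and its cause is unproven. An N-terminal antibody would help you check whether your surviving protein is really full-length.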